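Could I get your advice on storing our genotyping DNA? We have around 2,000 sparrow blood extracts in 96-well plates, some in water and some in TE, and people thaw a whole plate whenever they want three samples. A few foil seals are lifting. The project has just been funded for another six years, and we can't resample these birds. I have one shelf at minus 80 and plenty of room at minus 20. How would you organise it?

I'd split every extract into an untouched archive at minus 80 and a working stock in a manual-defrost minus 20. Use barcoded screw-cap tubes in 96-position racks, about 21 racks per set, so people can pull three samples without thawing the rest.

Start with the lifting seals. Thaw and spin plates before peeling, check volumes, and flag possible cross-contamination for checking against earlier genotypes. Dried wells usually recover in TE overnight at 4 °C.

While splitting, add one-ninth volume of 10× TE to the archive portions in water, since buffered DNA keeps better. Dilute working stocks to about 10 to 20 ng/µl in 10 mM Tris, 0.1 mM EDTA, pH 8.

Log positions and volumes as you go, and put both freezers on alarms.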